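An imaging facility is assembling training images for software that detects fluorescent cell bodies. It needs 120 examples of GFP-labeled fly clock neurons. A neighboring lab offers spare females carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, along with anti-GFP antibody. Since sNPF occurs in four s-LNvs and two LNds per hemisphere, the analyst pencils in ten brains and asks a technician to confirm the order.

**1. What should the technician do first?**

She should replace the peptide counts with counts for this driver, reporter and sex. Expect about zero labeled cells of either type per female hemisphere, and under 0.5 of each per male hemisphere. A driver can omit parts of its gene's pattern, and strong reporters with antibody staining may barely help. Ten females could supply no examples.

**2. How can she check the offered stock?**

She should stain trial batches of each sex around ZT20, identify clock neurons through Timeless and PDF, and then score GFP. Labeled mushroom bodies show that the cross and stain succeeded. Checking is worthwhile because the expectations come from scant data on one line, and even the sex difference is unconfirmed.

**3. How large should the order be?**

She needs k/(2rf) brains for k cells, given r positives per hemisphere and a countable fraction f. If both types together gave r = 0.5, with f = 0.8, she would need 150 brains. For training images, requesting a reliable clock neuron driver makes more sense.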